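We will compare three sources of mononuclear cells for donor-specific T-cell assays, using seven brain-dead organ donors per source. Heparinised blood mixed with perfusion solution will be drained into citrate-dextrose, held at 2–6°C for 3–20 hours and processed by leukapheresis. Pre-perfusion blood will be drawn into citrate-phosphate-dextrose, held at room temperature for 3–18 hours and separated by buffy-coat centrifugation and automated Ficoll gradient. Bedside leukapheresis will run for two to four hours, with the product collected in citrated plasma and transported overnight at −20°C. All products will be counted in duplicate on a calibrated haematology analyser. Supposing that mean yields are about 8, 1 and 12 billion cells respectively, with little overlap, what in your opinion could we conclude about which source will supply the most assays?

A haematology analyser counts cells by their electrical or optical properties, whereas a T-cell assay needs cells that are alive and responsive. Counts therefore rank assay supply only if the usable fractions are reasonably similar.

Could handling make those fractions differ enough to matter? Blood held chilled or at room temperature for under a day generally retains most of its lymphocytes, although function can decline. The drained blood would need a usable fraction about one-eighth that of the pre-perfusion blood to lose its lead, which is unlikely.

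The bedside product is different. Citrated plasma freezes at −20°C, and no cryoprotectant is described. Ice formation and concentrated salts would be expected to kill most of the lymphocytes overnight, yet dead cells and nuclei can still register as counts. Losing just a third would erase the advantage of 12 billion over 8 billion, and duplicate counting would not reveal this.

We could conclude that bedside leukapheresis gives the highest count, but not that it supplies the most assays. As written, the drained blood would probably supply the most, and the bedside product might supply almost none.

Ship that product unfrozen, or cryopreserve it with DMSO and controlled-rate cooling. Then compare viable CD3-positive yields and responses to a standard stimulus across all three sources. If −20°C describes only the coolant packs, log the product's temperature to establish whether it freezes.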